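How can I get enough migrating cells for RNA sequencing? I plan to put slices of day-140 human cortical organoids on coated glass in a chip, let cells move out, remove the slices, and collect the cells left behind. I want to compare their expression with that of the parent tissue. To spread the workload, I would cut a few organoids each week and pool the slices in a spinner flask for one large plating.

Pool whole organoids and do all the cutting on plating day. Your RNA comes from cells that crawl onto the glass, so the yield depends first on the slices attaching. Fresh slices do. Slices kept in suspension for days or weeks fail to, which means your flask could supply plenty of tissue and almost no migrating cells.

Coat the chips in advance. Section at 200–250 µm, return the slices to the incubator for 1–3 hours, and plate them. If that is too much for one day, run several smaller sessions, each with its own cutting and plating, and balance your samples across them.

Day-140 organoids will often have some necrosis inside. In cortical ones, the dead core tends to come away when cut or within a few days. The surviving ring sticks and sprouts, so it is still a useful source of cells.

Check attachment after the medium change on day two and outgrowth on day four, then schedule RNA collection from the chips with cells spreading on the glass.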